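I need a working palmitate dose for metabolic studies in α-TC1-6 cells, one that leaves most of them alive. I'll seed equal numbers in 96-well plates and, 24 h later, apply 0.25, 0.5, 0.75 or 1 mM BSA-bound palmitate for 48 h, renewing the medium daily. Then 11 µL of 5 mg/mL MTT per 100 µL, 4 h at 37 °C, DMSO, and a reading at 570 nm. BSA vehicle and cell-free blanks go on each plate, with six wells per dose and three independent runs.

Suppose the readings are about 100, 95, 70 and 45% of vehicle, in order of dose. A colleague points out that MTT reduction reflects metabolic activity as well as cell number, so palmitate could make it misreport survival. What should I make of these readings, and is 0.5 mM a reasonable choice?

Let's write the signal as the number of living cells multiplied by the MTT each one reduces. Your colleague is right that palmitate can move the second term, so we need to ask how far it would have to move.

At 0.5 mM we read 95%. For only half the cells to remain, each survivor would have to make about 1.9 times as much formazan as a vehicle cell. Extra fuel or altered formazan handling could plausibly shift the signal by some tens of percent, but a near doubling is unlikely. It would also have to cancel the cell loss almost exactly, with no overshoot at 0.25 mM. Meanwhile, palmitate stress over 48 hours tends to impair reducing capacity, which would make us underestimate survival.

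We should also consider slower proliferation, since we compare against vehicle wells that keep growing. That could explain part of the 70% and 45% readings, so we shouldn't translate them into exactly 30% and 55% dead. But it also errs towards overstating toxicity, and doesn't undermine the lower dose. The vehicle and blanks account for BSA's own effects and background colour.

We can read this as little loss of viable cell signal up to 0.5 mM, followed by dose-dependent toxicity at 0.75 and 1 mM. So 0.5 mM is a reasonable working dose for leaving most cells alive at 48 hours. We should keep the same palmitate-to-BSA ratio, serum content and cell density in the metabolic studies, since these set the effective exposure.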